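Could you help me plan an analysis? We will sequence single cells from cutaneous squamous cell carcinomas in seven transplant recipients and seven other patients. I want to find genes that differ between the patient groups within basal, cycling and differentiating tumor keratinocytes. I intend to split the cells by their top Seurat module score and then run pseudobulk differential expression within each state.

Each marker list can retain its own baseline after Seurat subtracts controls. One state can therefore absorb its relatives, leaving your pseudobulks as mixtures. Adjusted Neighborhood Scoring (ANS) assigns skin squamous cancer states more accurately.

Combine the tumor keratinocytes from all fourteen patients. Discard markers ranking among the 50 most expressed genes, and pair each of the rest with 100 controls matching its average expression. Within each cell, subtract the control mean from each marker and average across the list. Build your per-patient pseudobulks from the states that win under ANS.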